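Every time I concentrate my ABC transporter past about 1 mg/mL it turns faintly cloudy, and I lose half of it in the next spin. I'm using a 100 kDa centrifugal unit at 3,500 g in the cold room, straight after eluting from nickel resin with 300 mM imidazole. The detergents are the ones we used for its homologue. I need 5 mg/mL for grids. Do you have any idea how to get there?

My best bet is that you're concentrating it too early, while it is still in 300 mM imidazole and carrying aggregates from the nickel column. Desalt immediately into something like 20 mM HEPES pH 7.5, 200 mM NaCl and 10% glycerol with detergent, adding 0.5 mM TCEP unless it needs disulfides. Then run SEC, in several injections if necessary, and concentrate only the main peak. Leave glycerol out of the SEC buffer if the protein allows, because it reduces cryo-EM contrast.

The concentrator may be contributing, since protein at the membrane gets far more concentrated than the bulk. Spin at 1,000 to 1,500 g for three to five minutes at a time, mixing gently between spins. You can also avoid much of this step by eluting from less resin in small fractions. Grids take only 3 µL each, so 30 µL is enough.

Next I'd suspect the detergents, as homologues often differ in what they tolerate. Micelles can also accumulate even over a 100 kDa membrane, stripping lipids or separating into a cloudy phase. Try exchanging on the resin into 0.005% LMNG with 0.0005% CHS, or 0.01 to 0.02% GDN. A known inhibitor or 2 mM MgATP may help, provided it suits the state you want to image.

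To tell these apart in an afternoon, split one eluate and gently concentrate it as it is, after desalting, and after detergent exchange, alongside buffer alone. Cloudy buffer implicates detergent or another buffer component, while rescue by desalting implicates the elution conditions. If all three samples behave, it was the spinning. Compare soluble recovery after a hard spin, and check the winner by SEC.

If it still stops at 1 mg/mL, reconstitute into nanodiscs, which often give good grids at 0.5 to 2 mg/mL. Alternatively, graphene oxide or thin carbon supports usually need only 0.05 to 0.2 mg/mL, at the cost of some background.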